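Dear colleague,

A hasty reader sees a reporter still glowing and decides that the RNA hairpin meant to silence it is poor. Yet targets far from the fluorescent gene tend to leave more light anyway, possibly because distant cuts let translation continue. Position gets mistaken for potency. Any comparison can go astray like this when its subjects differ in a second thing that the readout responds to.

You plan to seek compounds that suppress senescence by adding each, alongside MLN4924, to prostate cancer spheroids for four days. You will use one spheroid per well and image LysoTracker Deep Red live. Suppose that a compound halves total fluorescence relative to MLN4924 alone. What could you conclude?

Your wells may also differ in a second respect. Where target distance adds to the reporter's glow, surviving tissue adds to yours. A compound that merely stunts or kills spheroids would look like your best suppressor.

You could conclude only that there is probably less viable tissue. Deep Red marks the living outer layers, and its total falls with dose alongside ATP, even under MLN4924. A hairpin's target can be moved closer, but your size difference comes from treatment, so you must measure it. Record area, mean intensity, caspase-3/7 signal and same-well ATP. If ATP also halves, report reduced viability, and reserve any claim about senescence for an independent, cell-by-cell assay.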